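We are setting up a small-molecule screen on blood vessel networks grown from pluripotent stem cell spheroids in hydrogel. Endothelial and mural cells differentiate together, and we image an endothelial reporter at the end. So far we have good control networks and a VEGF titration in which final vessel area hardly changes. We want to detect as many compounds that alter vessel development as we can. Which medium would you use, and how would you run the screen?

Test every compound in two media, one with VEGF and FGF2 and one with neither. These cultures probably make their own factors, so your titration may have no half-maximal dose to find. Supplements favor outward sprouting, while unsupplemented networks begin inside the spheroids. The final controls look alike, yet a compound can abolish vessels in one medium and spare them in the other.

1. Prepare serum-free Advanced DMEM/F12 with GlutaMAX and 60 µg/mL ascorbic acid, adding 5 µg/mL aprotinin to preserve fibrin gels.
2. Embed roughly 10–30 small spheroids per 25 µL gel. Give 6 µM CHIR99021 on days 0–2, then remove it so that endothelium can differentiate.
3. Apply compounds on days 2–12, both in basal medium and with 50 ng/mL VEGF plus 20 ng/mL FGF2. Refresh every three days.
4. Keep both media on the same plate, each with vehicle controls. Pilot 20 µM DAPT as a medium-dependent control and continued CHIR99021 as an inhibitor in both.
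5. Image sprouting around day 6 and networks on days 12–14.
6. Measure vessel area, branch count and mean branch length. Estimate diameter as area/(count × mean length). Score sheets, rounded cells and absent endothelium separately, because fluorescence does not guarantee vessels.
7. Compare each compound with vehicle in the same medium, setting thresholds from that medium's control variability. Accept hits from either. Confirm medium dependence by testing the compound-by-medium interaction across independent differentiations.

Support for this design is limited to a few compounds at single doses in one line, and a 96-well format is unvalidated. Before scaling up, check that your line makes networks in both media and sprouts more at first with supplements. If basal networks fail, try the lowest supplementation that sustains them.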